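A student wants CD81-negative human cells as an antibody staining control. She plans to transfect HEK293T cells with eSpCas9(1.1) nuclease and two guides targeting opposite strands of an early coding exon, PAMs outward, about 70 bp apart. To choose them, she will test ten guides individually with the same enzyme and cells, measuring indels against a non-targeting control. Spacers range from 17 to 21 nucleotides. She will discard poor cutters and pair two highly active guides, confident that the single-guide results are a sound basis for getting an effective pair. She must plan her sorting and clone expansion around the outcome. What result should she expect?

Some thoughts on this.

The first concern is spacer length. eSpCas9(1.1) tolerates truncated or extended spacers less well than wild-type Cas9, so some of the 17, 18 or 21 nucleotide guides may cut poorly. However, the screen uses the same enzyme and cells as the final experiment, so those guides will be discarded. The non-targeting control accounts for sequencing noise and existing variants that might pass for indels.

The next issue is whether pairing changes activity. Outward PAM orientation matters greatly for paired nickases, but this enzyme cuts both strands by itself. At about 70 bp apart, the two complexes should have room to bind, and sharing nuclease between two good guides should cost little. Repair will probably give a mixture of deletions between the cuts, small indels and occasional inversions.

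Edited DNA does not guarantee a negative cell, though. HEK293T cells are roughly triploid, and one intact or functional in-frame allele could preserve staining. True knockouts will also stain for several days while existing CD81 turns over and is diluted by division. Conversely, an in-frame change could prevent surface display while leaving protein inside, which would matter for permeabilized staining. These are ordinary reasons to sort and validate clones, and none undermines the guide selection.

She should therefore expect, with good confidence, an effective pair and a substantial CD81-negative population alongside residual positive cells, with the proportion depending largely on transfection efficiency. She can go ahead as planned, sorting negative single cells about seven to ten days after transfection and allowing two to three weeks for expansion. A couple of dozen clones, genotyped and restained as usual, should provide several suitable controls.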